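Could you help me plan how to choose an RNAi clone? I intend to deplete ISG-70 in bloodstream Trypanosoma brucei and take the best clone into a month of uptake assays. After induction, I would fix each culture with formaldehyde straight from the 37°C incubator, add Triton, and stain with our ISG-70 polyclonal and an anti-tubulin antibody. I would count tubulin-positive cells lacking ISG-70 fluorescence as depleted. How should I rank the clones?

Chill, pellet and resuspend the cells, then fix them at 0°C, before you rank anything. ISG-70 lies beneath the variant surface glycoprotein coat and becomes undetectable after direct warm fixation, even with Triton. Tubulin and the coat itself still stain. Under your scoring rule, a clone with no knockdown would therefore look fully depleted, and your uptake assays could be spent on cells that retain the protein.

1. Collect induced and uninduced samples of every clone, plus parental cells. Include an ISG-70 null, if available, to establish specificity.
2. Mix each at once with five volumes of ice-cold buffer and spin for 2 minutes at 11,000 g and 4°C.
3. Resuspend in ice-cold buffer, mix 1:1 with cold 6% paraformaldehyde, and leave on ice for 10 minutes.
4. Wash twice, attach to poly-lysine, block and stain. You can omit Triton for ISG-70.
5. Stain GPI-PLC, another shielded protein, as your positive control.

Image at identical settings, and choose the clone that loses the most ISG-70 signal relative to its clearly stained uninduced partner.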